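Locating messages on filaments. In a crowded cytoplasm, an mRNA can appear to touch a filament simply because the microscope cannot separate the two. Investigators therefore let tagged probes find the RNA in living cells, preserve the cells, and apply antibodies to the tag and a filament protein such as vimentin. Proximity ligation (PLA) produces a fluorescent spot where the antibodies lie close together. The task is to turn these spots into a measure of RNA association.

The spot count depends on how the cells were preserved. Conventional in situ hybridization favors paraformaldehyde (PFA), out of concern that alcohol extracts RNA. Here hybridization precedes fixation, and the protein's needs take priority.

For vimentin, give cells 15 minutes of recovery in growth medium, 10 minutes in methanol and 2 minutes in acetone. The solvents are customarily used at −20 °C. Probe signal holds up, and more spots form than after 1% PFA in either PBS or cytoskeletal buffer. Crosslinks might hide epitopes or obstruct the reaction, although neither explanation is proven. The same principle leads elsewhere for phalloidin-labeled actin, which needs PFA because methanol disrupts phalloidin binding.

A well-stained cell can still be a poor PLA specimen. To choose between fixatives, measure spots per unit probe volume in about 30 whole cells under each, and repeat. Verify that RNA and filaments survive, and that omitting the tag or depolymerizing the filament removes nearly all spots.

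This guidance has a slim experimental basis. It may not carry over to 4% PFA, soluble proteins or probes applied after fixation.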